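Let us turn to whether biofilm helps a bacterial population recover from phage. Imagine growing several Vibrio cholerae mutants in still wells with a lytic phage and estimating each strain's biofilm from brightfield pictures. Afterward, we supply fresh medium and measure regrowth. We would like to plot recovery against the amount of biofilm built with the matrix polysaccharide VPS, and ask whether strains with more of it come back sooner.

Before drawing that plot, test its horizontal axis. Certain biofilm-defective V. cholerae mutants, even those without VPS, form clumps with at least one phage, whereas wild type does not. Count everything dark, and you might relate recovery to the wrong structure.

So put an infected VPS-null strain through your analysis. If it scores almost nothing, carry on. If it scores appreciably, impose a size ceiling on all wells that excludes its clumps and retains wild-type biofilms, or label matrix if none does. Plot regrowth only when the null sits near zero and wild-type biofilm still counts.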